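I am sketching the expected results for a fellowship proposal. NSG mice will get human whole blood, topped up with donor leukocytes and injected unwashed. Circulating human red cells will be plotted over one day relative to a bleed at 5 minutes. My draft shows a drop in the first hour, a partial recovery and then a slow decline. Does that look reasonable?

Your reference bleed comes at 5 minutes, when the drop you have drawn has already happened. Human cells are partly sequestered by then, and with unwashed, leukocyte-rich blood they seem to return afterwards. Your 100% therefore marks the trough.

Redraw the line to climb directly above 100% over 2–4 hours, then descend to very little at 24 hours. Label the axis "percentage of the 5-minute value", since it does not measure the surviving dose. Leave the peak unnumbered, as evidence is sparse, and propose frequent pilot bleeds from 1 minute to check.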